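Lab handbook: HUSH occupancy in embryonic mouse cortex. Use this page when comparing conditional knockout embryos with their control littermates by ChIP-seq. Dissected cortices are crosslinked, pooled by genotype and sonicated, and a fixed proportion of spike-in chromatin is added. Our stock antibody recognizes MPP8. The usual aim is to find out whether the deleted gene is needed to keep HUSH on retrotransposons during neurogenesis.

1. Immunoprecipitate TASOR alongside MPP8 from every genotype, because MPP8 also binds outside HUSH and can increase at true targets that are losing the complex.
2. Group sites by TRIM28 occupancy, separating LTRs from LINE-1s, because independent binding is prominent at TRIM28-bound LTRs and pooling hides opposing changes.
3. Compute normalized log2(knockout/control) per protein and group. Score HUSH by TASOR, its defining subunit.
4. Check whether the proteins diverge, since the evidence comes from embryonic stem cells and cortex may differ. Record falling TASOR with rising MPP8 as HUSH loss plus independent MPP8 gain.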